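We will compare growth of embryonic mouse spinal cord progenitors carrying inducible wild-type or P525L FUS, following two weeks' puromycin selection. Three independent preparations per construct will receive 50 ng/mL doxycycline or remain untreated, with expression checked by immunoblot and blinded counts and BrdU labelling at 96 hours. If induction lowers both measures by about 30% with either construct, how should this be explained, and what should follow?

Let's draw the four groups and ask what the two induced ones share. Both have extra FUS, both have an active transactivator, and both have received doxycycline.

We should take the drug first, because the untreated wells can't separate it from induction. Doxycycline can inhibit mitochondrial translation and slow proliferation, but substantial effects generally appear around a microgram per millilitre and above. We are using a twentieth of that for four days. To explain our result, it would have to remove nearly a third of the growth at a dose where we'd expect little or no effect. That is unlikely. A burden from the transactivator is also possible, but a loss this large is less likely from modest induction than from the protein being induced. Puromycin selection is shared by each induced culture and its untreated partner, so it doesn't explain their difference.

Now we turn to FUS itself. Cells regulate its abundance tightly, and an excess of even the wild-type protein disturbs RNA processing and can impair growth. Similar effects from both constructs are therefore biologically reasonable. We do need the immunoblots to show comparable induction, since equal inhibition from much less P525L would suggest greater potency. Lower BrdU labelling, as a fraction of cells, tells us that fewer are in S phase, although death or differentiation could contribute to the lower counts.

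Our best explanation is that raised FUS reduces progenitor proliferation, with no P525L-specific effect detected at this dose and time. Next we should titrate induction to compare the constructs at matched, near-endogenous levels, check nuclear versus cytoplasmic FUS, and measure cleaved caspase-3, cell-cycle exit and differentiation markers. An inducible reporter line given the same doxycycline fits easily into that follow-up, and we'd expect it to grow essentially normally.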